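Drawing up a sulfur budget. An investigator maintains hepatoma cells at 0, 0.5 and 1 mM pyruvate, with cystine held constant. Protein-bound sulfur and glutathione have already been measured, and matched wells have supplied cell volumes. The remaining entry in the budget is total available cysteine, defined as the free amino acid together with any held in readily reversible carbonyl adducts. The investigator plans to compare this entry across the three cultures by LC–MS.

Cap the thiols with N-ethylmaleimide (NEM) at the moment of extraction. After two washes with ice-cold saline, scrape each well of a six-well plate into 500 µL of 80% methanol containing 0.5 mM NEM and 2 mM ammonium formate, pH 7. Centrifuge at 17,000 × g for five minutes at 4°C. Vacuum-dry 350 µL of supernatant and reconstitute it in 40 µL of 80% methanol per µL of cell volume. Add equal amounts of labelled Cys–NEM, run HILIC, and monitor the unlabelled product at m/z 247.0747 in positive mode. Compare ratios of analyte to standard across the cultures.

This extraction would be misleading if the question concerned free cysteine alone. As NEM consumes the free thiol, cysteine bound to pyruvate is released and capped too, concealing sequestration. That question calls for NEM-free extracts and the irreversible conjugates of cysteine with triose phosphates as surrogates.

The budget, however, explicitly includes reversibly bound cysteine. Its release is part of the intended measurement, so ordinary capping is appropriate. Report the result as total available cysteine.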